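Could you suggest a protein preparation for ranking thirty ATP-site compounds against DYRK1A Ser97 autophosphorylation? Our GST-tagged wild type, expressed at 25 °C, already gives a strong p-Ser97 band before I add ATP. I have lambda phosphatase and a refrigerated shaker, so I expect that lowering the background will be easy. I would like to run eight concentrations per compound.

Use the shaker, but mutate Tyr319 to glutamate or aspartate first. Wild type, whether stripped or cold-expressed, has a low background that ATP fails to raise. This reaction belongs to folding and seems to require prior activation-loop phosphorylation, so you need cold to delay it and the mutation to mimic that requirement. Keep Tyr321, because making it acidic causes aggregation.

Induce E. coli carrying a cold-shock construct with 1 mM IPTG for 24 hours at 6 °C. Purify cold, skip the phosphatase, and confirm a gain after two hours with 100 µM ATP at 37 °C. Validate hits on newly translated wild type.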